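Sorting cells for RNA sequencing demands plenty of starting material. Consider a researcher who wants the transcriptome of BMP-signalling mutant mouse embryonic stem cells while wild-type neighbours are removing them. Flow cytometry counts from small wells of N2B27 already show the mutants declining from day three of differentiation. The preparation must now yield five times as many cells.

Scale up by adding culture area, holding seeding near 20,000 cells/cm² and medium depth constant. Loading five times more cells into each well risks sequencing mutants that are no longer losing. Their death depends on extracellular proline shutting down the protective ATF4 stress response, and crowding shelters them, probably by exhausting that proline. Feed every day with medium containing about 0.2 mM.

Because the density effect has not appeared consistently across laboratories, verify the larger format before sequencing. On day three, mutant ATF4 should be low in mixtures and high in density-matched monocultures.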